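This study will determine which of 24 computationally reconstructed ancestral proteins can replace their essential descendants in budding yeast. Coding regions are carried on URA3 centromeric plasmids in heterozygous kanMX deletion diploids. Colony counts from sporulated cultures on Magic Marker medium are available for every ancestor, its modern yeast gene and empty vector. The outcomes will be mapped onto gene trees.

Because plating can miss weak and even native rescue, every negative or ambiguous ancestor will undergo tetrad dissection with both controls. Spores will grow nonselectively for a week, and sampling will continue to approximately fifteen plasmid-bearing wild-type spores.

Recurrent survivors that are G418-resistant, Ura-positive and unable to grow on 5-FOA will establish complementation, including small colonies and third spores. Their absence will count as failure only if the native gene rescues and empty vector does not.

Since laboratories differ on how much plating misses, we will check by reporting both assays separately.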